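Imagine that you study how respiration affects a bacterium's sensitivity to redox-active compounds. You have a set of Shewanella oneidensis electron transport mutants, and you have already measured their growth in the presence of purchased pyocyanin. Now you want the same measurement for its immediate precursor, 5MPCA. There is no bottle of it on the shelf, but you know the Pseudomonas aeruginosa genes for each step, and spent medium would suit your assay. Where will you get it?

Most of you would knock out phzS, the last step, and collect what builds up. Yet a pathway diagram cannot tell you what remains in a flask by morning. That supernatant can have almost no 5MPCA. Perhaps Pseudomonas diverts it, or perhaps production needs part of PhzS.

So move the pathway into E. coli K-12. Express phzA-G and phzM constitutively, together with a phzS that is frameshifted late, at nucleotide 998. Shake the cells overnight in LB at 30 °C. Keep selecting for the plasmid, provided Shewanella tolerates the drug, or your yield will suffer. Spin and filter, then add dithiothreitol to 5 mM right before the assay, because the reduced material is more potent. Handle control filtrates the same way, and titrate the reductant alone on your mutants.

Start undiluted, work down in twofold steps, and supply air. Shewanella can grow without oxygen, but this activity needs it. Remember that you are testing 5MPCA plus its red derivatives. Finally, labs disagree about these sources, so confirm yours by mass spectrometry.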